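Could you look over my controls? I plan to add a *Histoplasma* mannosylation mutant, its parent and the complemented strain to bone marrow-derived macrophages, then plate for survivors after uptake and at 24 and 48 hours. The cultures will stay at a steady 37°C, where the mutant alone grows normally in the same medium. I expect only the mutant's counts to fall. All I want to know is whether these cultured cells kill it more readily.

Most people would start with macrophage-free control wells at 37°C, and here that is right. That control falls short in mice, which approach 38°C nightly, enough to stall some mutants that look healthy at 37°C. Your yeast will face macrophages only at 37°C, so the control matches.

Run those wells alongside the infections. For each strain, divide the later counts by the count after uptake, and compare across independent experiments. Read a mutant-specific decline that requires macrophages and disappears with complementation as greater susceptibility to their killing.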